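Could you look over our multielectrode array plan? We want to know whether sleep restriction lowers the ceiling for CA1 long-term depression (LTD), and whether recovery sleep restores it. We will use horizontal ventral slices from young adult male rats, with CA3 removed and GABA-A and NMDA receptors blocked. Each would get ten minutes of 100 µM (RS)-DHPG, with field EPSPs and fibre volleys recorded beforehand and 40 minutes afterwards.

In these slices, 100 µM produces only about half the available LTD, whichever electrodes record it. With an EC50 near 70 µM, a shift in drug sensitivity could pass for a lowered ceiling. Give each sleep condition a full curve.

1. Assign separate slices, matched for level and cut, to no drug, 10, 30, 100, 300 or 1,000 µM. Electrodes under one slice all count towards that slice's single value.
2. Dissolve the DHPG freshly in saline, check the pH and apply it for ten minutes.
3. At both recording times, plot EPSP slope against volley amplitude from one to ten times threshold. Percentage LTD is 100 × (1 − final gradient / baseline gradient).
4. At 1 mM, verify that volleys hold steady and that combined mGlu1 and mGlu5 antagonists block LTD. Should either test fail, repeat at 300 µM.
5. Confirm that the top two concentrations agree, and fit variable-slope curves.

Judge loss and recovery of capacity from the fitted maxima, and report EC50 shifts separately as changes in sensitivity.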